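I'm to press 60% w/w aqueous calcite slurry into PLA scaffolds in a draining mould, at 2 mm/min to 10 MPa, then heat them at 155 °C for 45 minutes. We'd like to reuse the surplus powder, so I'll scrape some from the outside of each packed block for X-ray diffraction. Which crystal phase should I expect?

Decomposition in the oven is the obvious worry, but 155 °C is hundreds of degrees too cool for that.

What makes me pause is the slow squeeze with an exit for liquid. A dense suspension given time to drain can stiffen before it gets where it's going. That's probably why this slurry coats scaffolds poorly at 1–5 mm/min, and why I'd use 100–200 mm/min if coating were the question. These scaffolds may well come out nearly bare.

Could that change my answer, though? Speed affects where the grains end up, and I'm only asking what mineral the leftover ones are. Calcite is the stable form at this pressure and temperature, wet or dry. I'll expect a calcite pattern at either speed, and raise the coating concern separately before pressing.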